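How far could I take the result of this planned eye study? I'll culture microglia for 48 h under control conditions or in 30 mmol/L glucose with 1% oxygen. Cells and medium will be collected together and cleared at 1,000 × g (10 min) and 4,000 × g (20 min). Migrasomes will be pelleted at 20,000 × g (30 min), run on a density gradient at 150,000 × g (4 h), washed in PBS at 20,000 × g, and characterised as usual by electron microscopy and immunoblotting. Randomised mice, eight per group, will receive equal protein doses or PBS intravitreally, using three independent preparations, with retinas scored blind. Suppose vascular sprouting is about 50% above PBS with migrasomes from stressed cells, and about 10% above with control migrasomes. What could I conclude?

The interpretation depends on what else reaches the eye. Carried-over glucose or free VEGF should be negligible: assuming roughly fiftyfold dilution at each of pelleting, gradient and wash, 30 mmol/L glucose falls below 1 µmol/L, against millimolar levels already in the vitreous.

Small vesicles and debris deserve more thought. At similar density, a 100 nm vesicle sediments roughly a hundred times more slowly than a 1 µm migrasome. Some will pellet at 20,000 × g, but they must also survive the gradient and a second pelleting, while the clearing spins remove cells and large fragments. To explain the effect, a contaminant making up, say, a tenth of the protein would need ten times the activity per microgram of the whole preparation. That is possible, but unlikely if microscopy shows predominantly migrasomes and your blots show little exosomal or organelle material.

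Provided the difference holds across the three preparations, you could conclude that migrasome preparations from stressed microglia promote retinal sprouting more strongly per unit protein than control preparations, with about 36% more sprouting (1.5 versus 1.1). Migrasomes are the likeliest active component. This would not separate glucose from hypoxia, identify the cargo, or show that endogenous migrasomes drive diabetic retinopathy.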